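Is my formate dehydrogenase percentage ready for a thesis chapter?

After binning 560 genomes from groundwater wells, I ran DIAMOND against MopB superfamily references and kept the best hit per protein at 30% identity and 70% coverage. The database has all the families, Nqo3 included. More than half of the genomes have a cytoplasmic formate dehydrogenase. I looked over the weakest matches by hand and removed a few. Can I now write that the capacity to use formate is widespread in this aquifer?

Not yet, because the strong matches need inspection too. NuoG (Nqo3) of complex I is a cofactor-less relative with much the same architecture. A single absent metal ligand scarcely lowers a DIAMOND score, so NuoG can land under formate dehydrogenase even in a database like yours. The error may be large, but it is poorly quantified, and you will need your own estimate.

Pull full genes from a search of your contigs, keeping selenocysteine codons from being treated as stops. Align every one with characterized formate dehydrogenases and NuoG, then map the metal ligand from a known structure, avoiding the iron-sulfur cysteines. A hit counts only if it has cysteine or selenocysteine there. Discard well-aligned hits without it, and list fragments and ambiguous cases separately.

Confirm with a tree and gene neighborhoods. A hit within a nuo operon points to NuoG, and many operons apparently missing NuoG mean your references need broadening.

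Then report carriers out of 560, with and without the uncertain cases, plus the fraction of hits discarded, and revisit any family ranking. That describes genetic potential, while actual formate use needs other evidence.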